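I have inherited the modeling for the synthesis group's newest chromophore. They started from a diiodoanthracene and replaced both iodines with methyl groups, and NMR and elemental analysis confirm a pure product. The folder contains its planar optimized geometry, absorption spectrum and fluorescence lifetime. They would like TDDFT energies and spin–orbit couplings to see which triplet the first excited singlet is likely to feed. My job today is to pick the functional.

Most people would start by benchmarking the lowest singlets and neighboring triplets, and I will too. I would distrust that approach with iodine bonded to the π system, where high lone-pair charge-transfer states provide the strong coupling and a functional can misplace them while fitting the spectrum. But the iodines left during synthesis. This hydrocarbon has neither iodine lone pairs nor C–I antibonding orbitals. I will compare candidates with ADC(2) and the spectrum, match states by character, and choose on the ordering and gaps around S1, expecting small couplings.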